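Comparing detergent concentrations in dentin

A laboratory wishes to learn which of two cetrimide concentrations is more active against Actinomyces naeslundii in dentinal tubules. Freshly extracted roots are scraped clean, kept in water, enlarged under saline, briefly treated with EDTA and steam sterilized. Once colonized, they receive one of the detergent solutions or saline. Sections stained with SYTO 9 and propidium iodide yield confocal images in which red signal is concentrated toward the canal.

The natural first choice is the red share of total fluorescence, and it suits this experiment. Before using it, an analyst should review the specimens' chemical history. Sodium hypochlorite, above all in combination with EDTA, can leave dentin that takes up red stain even when sterile. Such staining diminishes away from the canal and is easily mistaken for dead cells. These roots, however, were cleaned mechanically, enlarged under saline, sterilized by steam and treated with detergent. With no hypochlorite at any stage, there is no such damage to allow for.

The calculation thus proceeds normally. Acquire all images with the same settings, exclude the canal lumen, and compute red/(red + green) in fields at matched depths and root levels. Compare the two concentrations with each other and with saline, treating the tooth as the experimental unit. The concentration with the reliably higher fraction has damaged the membranes of more of the bacteria, and a decline with distance can be taken to show weakening activity deeper in the tubules.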